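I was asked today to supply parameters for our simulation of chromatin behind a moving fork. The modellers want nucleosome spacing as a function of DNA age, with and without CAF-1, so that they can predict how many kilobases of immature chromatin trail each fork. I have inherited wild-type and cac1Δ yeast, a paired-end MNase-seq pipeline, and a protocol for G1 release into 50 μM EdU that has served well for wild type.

Their tract length will be recovery time multiplied by fork speed, so I need both strains replicating normally. The inherited protocol cannot promise that. In cac1Δ, this much EdU can engage the checkpoint and cripple S phase, and the model would attribute the consequences to missing CAF-1. Waiting longer to harvest leaves the stress in place. I will use isotopes, which keep the DNA chemically the same, and put wild type through them too.

1. I will make the DNA uniformly heavy by growth at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate.
2. After 90 minutes of alpha factor in that medium, I will filter, wash and keep the cells arrested for 60 minutes in light rich medium.
3. I will wash and release at 23°C in light medium with no EdU, fixing roughly every five minutes from 33 to 60 and once at 80, subject to a timing pilot.
4. Purified MNase fragments will go into CsCl at 1.4 g per gram of Tris-EDTA. I need the vertical rotor for 50 hours at 65,000 rpm, 18 at 50,000 and 3.5 at 28,000.
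5. From about 20 fractions, I will dialyse and sequence each digest's replicated heavy-light and unreplicated heavy-heavy DNA.
6. Provided early heavy-light reads centre on origins and broaden alike in both strains, I will calculate age as d/(1.6 kb/min), where d is the one-sided distance from isolated origins holding half the reads.
7. I will measure promoter-aligned spacing in both fractions, cross-check it against dinucleosome lengths and plot the difference against age.

I expect mutant spacing to widen by roughly 5 bp and then mostly recover. The modellers must know that enrichment is only about 6-fold and that my curves begin near five minutes. Wild type has almost finished by then, so its earliest kinetics still need EdU.

The EdU warning is qualitative and concerns one mutant. Before trusting a lower dose, I would compare S-phase progression and checkpoint activation with and without it.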